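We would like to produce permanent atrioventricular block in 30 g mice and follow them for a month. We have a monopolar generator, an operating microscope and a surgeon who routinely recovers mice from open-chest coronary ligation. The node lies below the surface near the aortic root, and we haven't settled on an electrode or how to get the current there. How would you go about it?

Most people would worry about mice surviving thoracotomy, but your surgeon already has that in hand. The awkward feature is a buried target in an organ full of blood, which invites you to push an electrode down to it. An electrode fired within tissue can weld itself there and tear its way out.

With a needle, then, I suspect you would hit the node and still lose mice to haemorrhage, perhaps concluding that they cannot tolerate block. Such bleeding can be fatal in rats, though reports are mixed.

Start from the surface, since in rats durable block requires no penetration. There, a polished, blunt 0.8 mm tip rests between the aorta and the fat pad at its root, delivering 20 W for 5 seconds in coagulation mode. A 2 mm tip usually touches the aorta and kills the animal, so even 0.8 mm may be too broad for a mouse, and that power may be excessive. Measure the gap in cadavers, and polish a wire that clears the vessel. Then work up from low power in a few mice, checking for bleeding and counting how many of all those operated on remain blocked at four weeks.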